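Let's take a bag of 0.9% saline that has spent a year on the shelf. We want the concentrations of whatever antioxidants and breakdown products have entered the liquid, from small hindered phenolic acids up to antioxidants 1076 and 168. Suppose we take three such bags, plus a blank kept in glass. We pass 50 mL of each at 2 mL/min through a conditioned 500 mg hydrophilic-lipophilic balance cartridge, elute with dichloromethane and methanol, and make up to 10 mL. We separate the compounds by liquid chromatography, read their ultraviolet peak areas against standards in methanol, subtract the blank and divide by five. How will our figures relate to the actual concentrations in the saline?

Our figures should be reasonable estimates of the concentrations in the saline, probably a little low, for every compound above the quantification limit. Concentrating 50 mL into 10 mL gives a fivefold enrichment, so dividing by five is correct, and the blank removes background from the reagents and cartridge.

Since our standards bypass extraction, we might wonder whether much material runs through the cartridge or stays on it. Breakthrough would require overloading or weak retention. We are applying micrograms at most to 500 mg of sorbent, in a modest volume and at a gentle flow. The acids are the most polar analytes, but their tert-butyl groups and aromatic rings hold them well on this polymer even when they are partly ionised, and salt tends to favour retention.

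At the other extreme, antioxidants 1076 and 168 bind strongly and might elute poorly in methanol alone. However, we also use dichloromethane, which dissolves both readily, and several millilitres amounts to several bed volumes. Neither end of the range should therefore suffer a large loss. A routine spiked sample would put a number on the small shortfall.

If 1076 and 168 give little or no signal, the likely reason is that they are almost insoluble in water and have stayed in the plastic. We report those as below our limit, and take the measurable phenols and acids as a fair account of what has migrated.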